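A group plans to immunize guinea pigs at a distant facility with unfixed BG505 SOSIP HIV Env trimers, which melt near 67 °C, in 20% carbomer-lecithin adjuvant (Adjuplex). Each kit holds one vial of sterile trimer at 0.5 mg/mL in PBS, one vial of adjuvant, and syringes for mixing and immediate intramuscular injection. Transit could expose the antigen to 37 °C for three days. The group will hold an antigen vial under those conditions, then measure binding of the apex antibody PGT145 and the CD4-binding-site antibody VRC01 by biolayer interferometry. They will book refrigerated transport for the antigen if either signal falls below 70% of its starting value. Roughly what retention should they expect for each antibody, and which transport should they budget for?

The material being warmed is trimer in sterile PBS, in its own vial, at about 30 degrees below its melting temperature. BG505 SOSIP has a disulfide linking gp120 to gp41 and a substitution that favours the prefusion state, so I would expect very little unfolding at 37 °C.

A melting point doesn't exclude slower damage, though, and the two antibodies would see that differently. PGT145 needs a properly assembled, closed apex, so it should drop if trimers open or dissociate. VRC01 can bind individual gp120 subunits and is more forgiving. If anything slips, it should be PGT145, but this construct strongly favours the closed form, and three days is a short exposure.

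The adjuvant is the obvious thing to wonder about, because carbomer is an acidic polyanion and lecithin offers lipid surfaces, either of which might disturb an unfixed trimer during prolonged contact. Here, however, the components meet only just before injection. Whatever happens on mixing would happen after refrigerated shipping too, so it has no bearing on the transport choice, and testing the antigen alone matches the journey.

Other routes to loss seem minor. At 0.5 mg/mL, adsorption to the vial should remove only a small fraction, while the concentration is still low enough to make extensive aggregation unlikely. Sterility removes microbial growth, and a well-purified preparation should carry little protease. Some deamidation may occur, but probably too little to erase either epitope. Sensor loading differences could easily produce an apparent change of around ten percent, which is still well short of the cutoff.

I would expect roughly 90% retention for PGT145 and 95 to 100% for VRC01, and I would budget for unrefrigerated transport. When they run the planned hold, they should measure the warmed sample beside an unwarmed aliquot at the same subsaturating concentration, so that assay drift or a saturated signal doesn't mislead them. Those percentages are forecasts, but I would put the chance of both antibodies clearing 70% at about nine in ten.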